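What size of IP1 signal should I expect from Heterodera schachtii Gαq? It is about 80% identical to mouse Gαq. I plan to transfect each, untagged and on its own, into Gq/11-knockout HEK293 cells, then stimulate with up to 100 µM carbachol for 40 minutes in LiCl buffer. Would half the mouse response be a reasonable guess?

Best answer: You needn't fear IP1 breaking down, since the lithium takes care of that. I would question the assumption that a less suitable protein gives a proportionally smaller signal. Assays have thresholds, and something partly capable can score zero. Bacteria with an impaired CRISPR defence can show no protection against phage plaques and still reject plasmids, probably because successive rounds of infection mask what defence remains.

Your cells' own folding machinery and M3 receptors are enough for mouse Gαq, but may not be for yours. Be prepared for a curve no different from empty vector, which you could mistake for a dead protein.

Adding the chaperone RIC-8A alone can leave it flat, as can adding M3 alone, while the two together can restore a response. Include both from the outset: 2 µg RIC-8A and 0.6 µg M3 with 3 µg Gαq per 10 cm dish. Not every laboratory finds the same, so check all four combinations of helpers, each against a control without Gαq, and take your expected size from that pilot.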